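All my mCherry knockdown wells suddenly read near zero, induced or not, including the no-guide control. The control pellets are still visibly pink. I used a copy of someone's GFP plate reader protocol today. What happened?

The copied protocol is almost certainly still reading at GFP wavelengths, around 485 nm excitation and 510 to 530 nm emission, where mCherry gives almost no signal. Your pink pellets show that the control cells are still making plenty of protein.

Set excitation to about 580 nm and emission to about 620 nm, with bandwidths of 20 nm or less, or choose the mCherry or Texas Red filters and matching dichroic. Reset the gain too, since a value chosen for bright GFP may be too low. Adjust it so your no-guide control reads about 70% of the maximum, then compare that well with a medium blank. If it's still near zero, check the read height, top or bottom optics and selected wells against your last successful run, whose export probably lists the settings.

If you still have the plate, resuspend the cells and reread it along with OD600. mCherry is stable, so an endpoint is usually recoverable even after a night in the fridge. A time course would need repeating, although its OD readings should still be good.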